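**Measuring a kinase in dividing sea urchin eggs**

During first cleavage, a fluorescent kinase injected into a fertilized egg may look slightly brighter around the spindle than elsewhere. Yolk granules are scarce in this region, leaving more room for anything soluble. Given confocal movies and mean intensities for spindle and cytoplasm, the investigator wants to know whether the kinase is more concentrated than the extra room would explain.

Select a reference by its chemistry first. Size-matched dextran is customary, but in C. elegans embryos dextrans of various sizes collect around the spindle, whereas polyethylene glycol (PEG) does not. Dividing by a reference that collects there can conceal real enrichment.

This behavior is thinly documented and may differ in urchins. Begin with fluorescent PEG, and check its plateau against free GFP in separate eggs. If PEG settles clearly higher, change the dye or polymer. If they agree, divide the kinase's spindle-to-cytoplasm ratio by PEG's plateau ratio. A quotient above one indicates enrichment beyond passive filling.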